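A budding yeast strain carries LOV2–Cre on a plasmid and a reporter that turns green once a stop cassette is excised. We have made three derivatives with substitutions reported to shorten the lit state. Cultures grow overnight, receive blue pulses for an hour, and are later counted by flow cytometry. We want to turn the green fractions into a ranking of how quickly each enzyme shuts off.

Excision is permanent, so a green fraction records everything the enzyme did since it was first expressed. With a constant dark rate L, growth time t and attainable ceiling C, the unlit fraction is D = C[1 − exp(−Lt)]. Even 1% per hour converts about a fifth of eligible cells in a day.

Recovery mutations often break caging, so assume L has risen until measured. Grow every derivative and the parent for equal times, lit and unlit, at one temperature. Measure C under prolonged light. Since only C − D remains available, induction is (light − D)/(C − D). Report D too, and reject leaky or unresponsive derivatives.

For the rest, vary pulse spacing. The active fraction follows dp/dt = kon(1 − p) − koff·p. With saturated sites, R = R0 × P(at least x of four subunits active), and induction is 1 − exp(−∫R dt). Fit koff and R0 per variant, comparing mutant-to-parent ratios across x. Expect far less acceleration than isolated LOV2 shows.

Support comes from one fusion and other labs' findings vary, so let your own dark cultures test the expectation.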